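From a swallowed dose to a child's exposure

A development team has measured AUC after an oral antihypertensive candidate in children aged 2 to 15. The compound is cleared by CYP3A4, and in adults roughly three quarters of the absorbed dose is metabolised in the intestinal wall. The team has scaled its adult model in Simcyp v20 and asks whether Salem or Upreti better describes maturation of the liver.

Drug must be absorbed (fa), survive the gut (Fg) and survive the liver (Fh), so AUC = dose × fa × Fg × Fh / CL.

Gut metabolism competes with onward transport, giving Fg = 1/(1 + 3a) here, where a is relative gut activity. Doubling a nearly halves AUC, mimicking faster hepatic elimination.

Comparing livers therefore requires identical guts, yet Salem defaults to a maturing intestine and Upreti to a flat one. Explicitly pair each with maturing, flat and Upreti intestinal curves, seeking predicted/observed AUC near one at every age. Reported outcomes conflict, so test all six yourself.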